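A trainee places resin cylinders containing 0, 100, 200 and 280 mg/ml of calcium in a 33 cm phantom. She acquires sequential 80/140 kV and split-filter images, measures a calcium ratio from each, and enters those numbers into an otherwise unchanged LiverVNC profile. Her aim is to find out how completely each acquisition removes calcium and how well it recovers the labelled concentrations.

The telling detail is the unchanged profile, which applies an iodine size correction to calcium ratios already measured at body size.

**1. Can she assume both modes will err in the same direction?**

She cannot. A wider object can have a higher ratio sequentially but a lower one with a split filter. Because this is known from little equipment, she should first compare slopes of low-energy against high-energy HU at two widths.

**2. What errors would those trends produce?**

The recovered fraction is about (R_true − 1)/(R_effective − 1), with R_effective being the software's adjusted ratio. Sequentially, the denominator is inflated, so calcium stays bright and concentrations fall short by something like a fifth. With split filtration, it can approach zero or become negative, so values may hit the top or bottom of the scale.

**3. How should she process the images?**

Above all, she should deselect the iodine beam-hardening correction while keeping each mode's 33 cm slope. She should then use fat and resin bases, calibrate enhancement against the labels, and verify that every subtracted cylinder matches the calcium-free one.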